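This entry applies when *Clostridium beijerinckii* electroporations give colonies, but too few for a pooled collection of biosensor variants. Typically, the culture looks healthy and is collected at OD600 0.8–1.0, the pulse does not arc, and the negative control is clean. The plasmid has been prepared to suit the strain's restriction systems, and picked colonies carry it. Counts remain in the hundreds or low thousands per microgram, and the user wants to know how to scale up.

Examine the age of the culture first. Extra cuvettes raise the total only in proportion to the DNA and labor spent, and waiting for a bigger pellet may make matters worse. In the related *C. acetobutylicum*, a preparation using early exponential cells can be around a thousand times more productive. Density has not been isolated as the cause, reports from other laboratories are mixed, and the benefit needs checking in your species.

Grow five times your normal volume from a vigorous starter and take it at OD600 0.2–0.25. Give the cells two washes in ice-cold anaerobic electroporation buffer, then suspend them in 1/200 of the starting volume. Retain the DNA preparation and electrical settings established for your strain.

Alongside these, process cells taken at an intermediate density and at your usual one. Equalize washes, final cell concentration and recovery time, since unequal outgrowth can mimic better uptake. Count tenfold dilutions, and express the yield as colonies divided by the product of DNA in micrograms and the fraction plated. Adopt the density that reproducibly performs best.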